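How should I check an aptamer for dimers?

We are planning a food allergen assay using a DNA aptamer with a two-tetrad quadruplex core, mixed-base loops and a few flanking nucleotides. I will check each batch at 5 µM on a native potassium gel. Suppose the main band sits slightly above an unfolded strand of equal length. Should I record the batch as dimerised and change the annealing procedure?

That position isn't enough to justify either step. Among two-tetrad DNAs with short thymidine loops and no flanks, some that are mainly monomers in solution run just behind unfolded strands on cold potassium gels, right beside multimers. Your loops and flanks put you outside that family, so use its diagnostics as a starting point and require agreement between them.

Begin cheaply. Equilibrate the aptamer at about 1, 8 and 80 µM in assay buffer. Load equal DNA amounts beside a known fast monomer and the aptamer prepared in lithium, bearing in mind that lithium samples of the thymidine-loop DNAs run a little ahead of unfolded DNA in potassium. A band that climbs or takes a larger share with concentration suggests association. Also record heating and cooling at 295 nm and 0.2°C per minute at your working 5 µM. A gap between the curves points toward multimers.

If those disagree, follow the imino NMR signals after transfer into D2O. In the thymidine-loop family, monomers lose them immediately and multimers keep several overnight, though a concentrated tube can contain multimers that your assay lacks. Keep your annealing procedure unless the evidence shows association near 5 µM.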